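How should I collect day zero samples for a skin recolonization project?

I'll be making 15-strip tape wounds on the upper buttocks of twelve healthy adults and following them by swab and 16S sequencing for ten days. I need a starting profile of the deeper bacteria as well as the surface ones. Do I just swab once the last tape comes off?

That swab may contain no detectable bacterial DNA, since 15 strips can remove the layers that furnish most of it. Give your baselines their own depths. A workable scheme uses separate patches at 0, 5 and 10 strips, plus one 15-strip wound per visit, each swabbed once.

Results are mixed across labs, so first try 0, 5, 10, 15 and 30 strips with your tape on three to five people. Run 16S qPCR against swab, tape and extraction blanks, and take your deep baseline at the deepest level reliably above them.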